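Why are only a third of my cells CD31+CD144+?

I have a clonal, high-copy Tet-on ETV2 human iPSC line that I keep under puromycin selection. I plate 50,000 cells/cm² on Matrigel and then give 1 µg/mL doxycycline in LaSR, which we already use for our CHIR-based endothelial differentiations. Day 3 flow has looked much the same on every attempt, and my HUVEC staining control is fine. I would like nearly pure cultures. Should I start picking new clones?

Best answer: Calling this a bad clone would blame the cells for something your medium probably caused. LaSR suits differentiation through mesoderm, but with direct ETV2 induction it can leave around two thirds of the culture unconverted. Plain DMEM/F12 can take you above 90% purity.

LaSR is based on Advanced DMEM/F12, which contains insulin, and insulin by itself reduces purity. That cannot be the whole explanation, because mTeSR contains it too and tends to do much better than LaSR.

Raise your seeding to 100,000–300,000 cells/cm² in mTeSR with ROCK inhibitor. The next day, when the layer is nearly closed, switch to ordinary DMEM/F12 plus your doxycycline, with no supplements, for three days. You will lose cells, so resist enriching the medium. Afterward, move them to collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and expect about four times your input by day 5.

Not every lab sees this benefit, so stain equally dense LaSR and plain-medium wells together before deciding about your clone.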